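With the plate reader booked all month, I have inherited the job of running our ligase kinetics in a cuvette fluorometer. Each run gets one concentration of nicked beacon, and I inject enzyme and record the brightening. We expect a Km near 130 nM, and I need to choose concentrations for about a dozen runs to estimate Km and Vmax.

Most people would spread the runs out to ten times Km. But concentrated beacon can brighten late in a cuvette too, imitating inhibition. I will put eight runs within 10–225 nM, accepting an extrapolated Vmax, and scout 300, 600 and 1,200 nM, since a ceiling near 300 nM is only weakly established. My Michaelis–Menten fit will stop safely below any lag or downturn. Before fitting inhibition, I will ligate labelled, quencher-free substrate across the range and see whether early product amounts also fall on a urea gel.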